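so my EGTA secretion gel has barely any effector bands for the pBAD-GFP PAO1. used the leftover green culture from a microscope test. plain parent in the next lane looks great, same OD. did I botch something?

Probably not the gel or the EGTA, since the parent worked. I'd suspect the leftover culture. If it was green, it had already been induced, and inducing pBAD-GFP with arabinose can reduce type III secretion. If it also sat around or reached stationary phase, that could do the same, because matching OD doesn't match physiological state.

Repeat from fresh colonies, growing the overnights without arabinose. Dilute about 1:100 into your usual secretion medium, typically LB with 5 mM EGTA and 20 mM MgCl2, and shake at 37 °C for 3 to 4 h. Run the parent and the GFP strain, each with and without the arabinose dose you used for imaging, plus a parent without EGTA as the negative control. Keep selection in the plasmid strain's overnight but omit it from the subculture so the media match. TCA precipitate the supernatants and load equal OD equivalents.

If only the induced GFP strain secretes poorly, induction is the problem. If both GFP cultures look fine, the old culture or a one-off prep loss was to blame. TCA pellets are easily lost in the acetone wash, and your current gel may tell you already: missing background bands suggest sample loss, while normal background with faint effectors suggests a real T3SS defect.

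If the strain is poor even uninduced, test two or three fresh transformants and an empty vector control to separate a bad clone from plasmid burden. A single-copy mini-Tn7 reporter is the fallback if the plasmid itself is responsible. Save the cell pellets too, since an ExoS blot can distinguish effector that wasn't made from effector that wasn't exported.

If this strain is going on cells, weak secretion can reduce cell rounding and leave bacteria in vacuoles, like a T3SS-null mutant. Spread can drop even when you induce after invasion, and less arabinose isn't an established fix, so keep this label only if both secretion and cytoplasmic spread hold up. Otherwise give PAO1 a T3SS-promoter GFP reporter, which needs no inducer but misses T3SS-off bacteria, and reserve pBAD-GFP for T3SS-null strains.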